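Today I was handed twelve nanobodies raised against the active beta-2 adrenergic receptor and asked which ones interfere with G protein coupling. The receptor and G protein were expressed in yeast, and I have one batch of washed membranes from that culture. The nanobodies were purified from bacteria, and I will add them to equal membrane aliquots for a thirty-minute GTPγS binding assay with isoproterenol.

Most people would first look for reduced agonist-stimulated binding. Is that safe here? I would hesitate if the nanobodies were coexpressed in living yeast, where a stabilizer can apparently bring enough extra receptor to the surface to outweigh competition and raise output. But mine meet the receptor only after the membranes are isolated. Every aliquot contains the same amount of receptor, and nothing can deliver more. I will subtract basal binding, normalize to an irrelevant nanobody, and take the reproducible inhibitors forward for titration as usual.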